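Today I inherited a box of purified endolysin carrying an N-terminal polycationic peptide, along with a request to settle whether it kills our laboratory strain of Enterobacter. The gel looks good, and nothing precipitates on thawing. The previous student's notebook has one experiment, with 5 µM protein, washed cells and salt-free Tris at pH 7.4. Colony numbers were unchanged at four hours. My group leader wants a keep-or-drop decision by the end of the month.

Ordinarily I would repeat the notebook experiment with fresh cells and more protein, but that would preserve any false negative caused by the solution itself. These fusions can be silent in Tris at pH 7.4 and still reduce counts by orders of magnitude at pH 8.0, or in HEPES with no pH change. The absence of salt doesn't protect me.

My priority, then, is four suspensions from one washed culture, each near a million CFU/mL: 20 mM Tris at pH 7.4 and 8.0, and the same pair in HEPES. If the box holds enough, I'll extend to water and to pH 6.0 and 9.0, watching for weak buffering. I must set pH at 37°C, because Tris made at 25°C will fall by about 0.36 units. I have no established mechanism and little evidence for picking a favorite.

Each suspension needs a partner given the same volume of storage buffer alone. I'll desalt the stock if necessary. I'll incubate at 37°C and sample at 0, 1, 3, 6 and 12 hours, neutralizing before I plate. Dead cells can stay turbid, so colonies are my readout.

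For each pair and time, I'll work out log10(control CFU/treated CFU). No colonies means below my detection limit. If the untreated partner dies too, that condition tells me nothing.

I'm setting the bar now at one log. Given a hit, I'll try 2.5, 5, 10, 20 and 40 µM in the best condition we could realistically use, allowing for a peak below the top dose, and confirm with three independent cultures. Comparisons with our other lysins must wait until they have had identical treatment.

A confirmed hit gets kept as conditionally active, pending tests with our application's salts, soil, temperature, contact time and strains. Failing in a mandatory formulation would close only that route. If every condition is negative, I'll recommend dropping it and record exactly where I detected no killing.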